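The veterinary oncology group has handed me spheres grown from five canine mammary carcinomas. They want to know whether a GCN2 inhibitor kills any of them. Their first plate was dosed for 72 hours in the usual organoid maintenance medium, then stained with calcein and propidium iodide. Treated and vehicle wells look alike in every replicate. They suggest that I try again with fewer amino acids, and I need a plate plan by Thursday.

I need their medium recipe first. If it contains Y-27632, they dosed alongside a supplement meant to prevent death. In colon spheres it can erase killing by GCN2 inhibition, and lowering amino acids would leave it there. Compact spheres already run short of nutrients inside.

The evidence is thin and labs' results are mixed, so I must test this in dog tissue myself. I'll allow three days for compaction, wash, and give each tumour vehicle or drug, both with and without Y-27632. Withdrawal alone must leave healthy spheres of similar size and compactness.

At 72 hours I'll score core and rim separately, using dead-stain integrated density − (object area × mean background), against the matching vehicle. Drug-induced death only after withdrawal means masking, and I'll confirm apoptosis with cleaved caspase-3.

Killing seems to need functional TP53, so I want genotypes and a responsive wild-type control. If everything stays negative, I'll check that the drug blocks starvation-induced ATF4. Glutamine restriction stays exploratory, since inhibition there may kill or protect.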